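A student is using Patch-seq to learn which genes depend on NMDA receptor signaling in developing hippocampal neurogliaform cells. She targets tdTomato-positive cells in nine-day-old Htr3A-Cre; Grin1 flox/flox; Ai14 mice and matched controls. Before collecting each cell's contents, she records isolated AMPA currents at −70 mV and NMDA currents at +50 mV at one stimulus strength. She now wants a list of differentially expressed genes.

**What would a simple genotype comparison get wrong?** It would shrink expression differences, because only around a quarter of labeled cells are functionally null and half retain NMDA/AMPA ratios above 1.

**How should she group the transcriptomes?** She should divide each cell's NMDA peak by its AMPA peak, split at the lowest control value, and compare affected cells with escapers from the same slices.

**Could older mice spare her this work?** Probably not, since escape persists at three weeks. Nkx2.1-Cre gives near-complete loss, but in another lineage. Evidence is limited, so she should check each driver's distribution herself.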